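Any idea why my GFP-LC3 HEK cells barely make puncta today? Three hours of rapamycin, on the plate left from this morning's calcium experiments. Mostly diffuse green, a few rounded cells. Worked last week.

My first suspect is the plate's morning history, though it depends on what those wells received.

1. Calcium treatments may have carried over. BAPTA stays trapped after AM loading and can suppress autophagosome formation, in some cells even at a routine 10 µM, so check whether these wells had it. EGTA, calcium-free buffer or ionomycin could explain the rounding. Even untreated wells may have suffered from time outside the incubator. Use a fresh plate, because washing won't reliably rescue this one.
2. The rapamycin may be weak. It is a modest inducer in HEK cells at best, so a tired aliquot can lose the effect. Try a fresh one at 200 to 500 nM.
3. The cells may be too dense or too bright, with diffuse GFP hiding the puncta. Aim for 60 to 70% confluence and score moderate expressers.

To tell these apart, treat fresh cells for three hours with DMSO, today's rapamycin, fresh rapamycin or 250 nM Torin 1, each with and without 100 nM bafilomycin for the last two hours to let puncta accumulate. Two hours in EBSS can replace Torin.

If today's rapamycin works, the plate was the problem. If only the fresh aliquot works, replace the old one, and if only Torin works, switch to that. If nothing gives puncta even with bafilomycin, thaw an earlier passage. Leave rounded cells out of the scoring, since their bright spots are unreliable.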